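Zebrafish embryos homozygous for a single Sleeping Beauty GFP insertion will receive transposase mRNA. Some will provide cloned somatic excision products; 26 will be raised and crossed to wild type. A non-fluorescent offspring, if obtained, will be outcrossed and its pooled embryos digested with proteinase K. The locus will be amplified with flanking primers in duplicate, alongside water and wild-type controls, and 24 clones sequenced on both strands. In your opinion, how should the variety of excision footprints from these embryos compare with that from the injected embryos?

The outcross embryos should show a single footprint, whereas the injected embryos should show several.

In an injected embryo, excision happens independently in many cells, and each break is repaired separately by end joining. The canonical Sleeping Beauty footprint, CAG or CTG between duplicated TA dinucleotides, should be common, alongside assorted deletions and small insertions.

A non-fluorescent offspring of a homozygous parent, assuming it lost GFP by excision, received one repaired chromosome through one gamete. The injected mRNA and its transposase are long gone, so that sequence passes unchanged to about half of its embryos. Pooling them samples the same event repeatedly. With a wild-type mate, a quarter of the alleles in the pool carry it, so roughly 6 of the 24 clones should share one footprint and the rest should be wild type.

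Stray product from the somatic cloning could in principle supply a footprint clone. To mislead, though, it would have to compete with abundant genomic template from the pooled embryos, in both duplicates, while sparing the water and wild-type controls. That is unlikely, and somatic carryover would also tend to bring a mixture of sequences. With clean controls, one recurring footprint at about the expected frequency can be read as inherited.

The design is sound, and sequencing both strands will establish whether that one allele is canonical or a repair variant.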